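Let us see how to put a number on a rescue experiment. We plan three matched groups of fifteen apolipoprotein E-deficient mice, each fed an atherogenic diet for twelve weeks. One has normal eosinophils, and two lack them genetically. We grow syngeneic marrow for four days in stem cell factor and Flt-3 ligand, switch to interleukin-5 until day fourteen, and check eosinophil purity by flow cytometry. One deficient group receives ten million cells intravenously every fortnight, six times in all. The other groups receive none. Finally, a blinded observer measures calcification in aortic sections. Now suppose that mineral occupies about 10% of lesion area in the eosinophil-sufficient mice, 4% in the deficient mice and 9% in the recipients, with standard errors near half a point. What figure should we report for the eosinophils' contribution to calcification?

We should report that about 60% of the calcification in this model depends on eosinophils, which corresponds to six percentage points of lesion area, and that transfer restores about five-sixths of that loss.

We get the first figure from the two groups that received no cells. Without eosinophils, mineral falls from 10% to 4%, and (10 − 4)/10 is 60%. The standard error of the difference is about 0.7 points, giving a 95% interval of roughly 4.6 to 7.4 points. For the proportional reduction, the interval is roughly 50% to 70%.

The recipients give us the second figure. They regain five of the six missing points, so the rescue is (9 − 4)/(10 − 4), or about 83%. That gain is about seven standard errors. The remaining one-point shortfall is only about 1.4 standard errors, so we cannot distinguish this result from complete rescue.

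We might wonder whether cultured cells injected into a vein survive and reach the aorta. If they had failed to act, however, the recipients would have stayed near 4%. Poor delivery would shrink a rescue, and it cannot explain a rise to 9%. At most it could account for the small shortfall, and it has no bearing on the 60%, which we calculated without the recipients. Whether the cells act within the lesion or release something from elsewhere is a question of mechanism that leaves both figures unchanged.

The rescue is what allows us to attribute the deficit to eosinophils, since an unrelated effect of the mutation should persist when we put the cells back. We therefore write that eosinophil deficiency reduced the calcified fraction of lesion area by about 60%, and that eosinophil transfer reversed roughly 80% of the reduction.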